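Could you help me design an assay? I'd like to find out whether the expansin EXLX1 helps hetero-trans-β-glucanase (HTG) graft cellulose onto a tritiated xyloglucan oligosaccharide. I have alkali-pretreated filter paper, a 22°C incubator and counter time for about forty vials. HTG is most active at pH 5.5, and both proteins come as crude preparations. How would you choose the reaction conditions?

You're looking for one protein's contribution to another's work, so consider how much the second needs it. Effects that are plain in a system under pressure can fade when life is easy. Zebrafish larvae on a cholesterol-rich diet reliably show dark, fatty livers only after about two days without food, possibly because fasting shifts fat into the liver.

HTG at pH 5.5 resembles the well-fed larva. Assay only there and you could call EXLX1 inactive, because its stimulation is insignificant at that optimum. Perhaps HTG then opens up cellulose unaided, but this is untested. The benefit is greatest at 4.5 and moderate at 6–6.8, a pattern that rests on modest evidence and that no analogy would predict.

So vary pH from the outset. Use 4.5, 5.5, 6.0 and 6.8, with and without expansin, in triplicate. Soak 20 mg of paper with 20 µL containing 0.4 µg EXLX1 or matched buffer. Add 10 µL containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin. Use a pilot to find a duration that stays linear at every pH, subtract inactivated-enzyme blanks, and judge enhancement separately at each value.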